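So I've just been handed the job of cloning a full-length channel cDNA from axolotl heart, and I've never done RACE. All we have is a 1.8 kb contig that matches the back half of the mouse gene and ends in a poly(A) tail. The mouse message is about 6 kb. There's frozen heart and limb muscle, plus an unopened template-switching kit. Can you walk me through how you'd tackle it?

First search the axolotl genome and transcriptomes with your contig, since the missing 4 kb or so may already be assembled. Otherwise, you only need 5′ RACE.

Extract heart RNA, check it's intact, and template-switch about 1 µg, priming near the contig's 5′ end if the kit allows. Amplify with the kit's adapter primer and a gene-specific reverse primer, using a long-range proofreading polymerase, touchdown cycling and six-minute extensions. Nest if it smears, leaving 200 bp of contig overlap. Sequence several clones from the longest bands. If they fall short, repeat from the new sequence. An in-frame stop upstream of the start codon suggests you're there.

Finally, amplify the whole coding region from oligo(dT)-primed heart cDNA. Channel clones often rearrange, so use a stable strain at 30 °C and sequence whole plasmids.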